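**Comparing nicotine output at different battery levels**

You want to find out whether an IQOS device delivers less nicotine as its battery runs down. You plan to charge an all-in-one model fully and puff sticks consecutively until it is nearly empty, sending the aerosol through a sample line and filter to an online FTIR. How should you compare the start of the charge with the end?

**First attempt.** Most people would discard a few conditioning sticks and plot the remaining nicotine peaks against battery level. However, the sampling path gets dirtier as the battery empties, and this design cannot separate the two.

**What goes wrong.** Nicotine from the earliest IQOS sticks peaks with the volatile gases. On later sticks it arrives increasingly late, probably through deposition and re-evaporation in the line. Build-up also reduces the sample reaching the analyser. A late or low peak can thus pass for a weakening battery, while the discarded sticks are the ones with the least delay. Steady timing with reference cigarettes offers no reassurance, since they do not show this shift.

**How to check.**

1. Clean the line and fit a fresh filter.
2. Run at least ten sticks, restoring the same charge and starting temperature before each.
3. Record the interval between the carbon monoxide and nicotine peaks for every stick.
4. Integrate nicotine concentration times flow to the end of each tail. Peak height can fall without the total falling, and any yield derived from it should be read as an upper bound.
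5. Clean the line, change the filter and run one more stick to see whether the starting signal comes back.

**What to try if timing or yield drifts.**

1. Bring the device to high, medium or low charge away from the rig.
2. Measure three or four sticks at that level, beginning with a clean line and fresh filter, and include the first stick.
3. Repeat with several runs per level, in random order.
4. Collect aerosol directly on pads at each level, because short runs give comparable sampling conditions but could still give biased yields.

If the check shows no drift, keep every stick in your original design. Otherwise, attribute a difference to the battery only when it appears in both the clean-start runs and the pads.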